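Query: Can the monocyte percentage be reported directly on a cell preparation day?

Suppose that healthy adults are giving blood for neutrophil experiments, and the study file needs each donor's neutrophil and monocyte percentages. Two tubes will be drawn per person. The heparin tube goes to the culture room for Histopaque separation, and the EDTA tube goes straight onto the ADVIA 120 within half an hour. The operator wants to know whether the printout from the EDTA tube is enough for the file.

Yes, the routine automated differential is the right result to file.

There is a fault to keep in mind on such days. Human neutrophils that have been through Histopaque separation or dextran sedimentation give a weaker peroxidase signal on the ADVIA 120. Some cross into the monocyte gate, so the report overstates monocytes and understates neutrophils. Release of myeloperoxidase is the likely reason, though an effect of the new surrounding fluid on staining has not been excluded.

The deciding question is what has happened to the cells in the tube being measured. Here the EDTA tube travels directly from a healthy donor to the instrument. Its neutrophils have undergone no separation and are still among their own red cells and plasma, so neither proposed cause can operate. What happens to the heparin tube has no bearing on them.

Proceed in the ordinary way.

1. Confirm that the day's instrument controls have passed, as you would before any run.
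2. Check the donor identifier and collection time, and make sure that the EDTA tube is properly filled and free of clots.
3. Mix the blood by gentle inversion so that the aspirated portion represents the whole tube.
4. Run the usual blood count with differential.
5. Look over the plots and handle any flags under the laboratory's normal review rules.
6. Enter the neutrophil and monocyte percentages as reported, and label them as whole-blood values so that nobody later mistakes them for the purity of the isolated cells.

There is no reason to adjust the monocyte figure, move a gate or add a microscope count simply because an isolation is taking place next door. The composition of the separated fraction would be a different request, needing its own measurement.

For the donor record, accept the analyser's differential and file the printout.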